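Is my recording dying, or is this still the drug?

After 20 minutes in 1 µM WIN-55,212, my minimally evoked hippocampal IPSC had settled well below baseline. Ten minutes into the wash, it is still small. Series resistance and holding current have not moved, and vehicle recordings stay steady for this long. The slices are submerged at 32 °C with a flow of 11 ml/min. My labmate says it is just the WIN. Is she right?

Very likely, yes. Calling WIN effectively irreversible can mislead after a brief exposure, such as 1 µM for 2 minutes, when responses under warm, fast perfusion can recover in around 5 minutes. You applied it for 20 minutes. That gives a lipophilic drug time to build up in tissue, so persistent suppression is expected even at your flow rate.

Treat this as the slice's final agonist test. For confirmation, add a CB1 antagonist such as AM251 and look for recovery, remembering that this does not restore a drug-free baseline.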